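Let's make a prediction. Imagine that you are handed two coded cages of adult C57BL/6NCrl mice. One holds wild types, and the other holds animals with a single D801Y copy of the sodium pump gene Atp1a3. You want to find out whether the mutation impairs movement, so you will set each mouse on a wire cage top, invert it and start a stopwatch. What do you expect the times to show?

You should expect no significant difference. And if you stopped there, you would pass mice that have a large motor deficit.

Watch the animals themselves. A wild type usually roams across the wires. A mutant moves less, and sometimes hooks its hind paws over them and winds its tail around one. That probably helps it stay aboard, and your stopwatch records none of it. So film the test with feet and tail in view, and score all three behaviors.

Now give those very mice a second task, balancing the order and letting them rest. Mount a metal rod, 3 millimeters thick and 36 inches long, between posts 24 inches over padding. Offer three tries of up to 60 seconds, noting fall time, hindlimb lifting and travel. Wild types typically inch along upside down toward a post, and getting there counts as success. The mutants struggle to bring their hindlimbs up, fall much sooner and rarely last the minute.

Are they weak? Poor control could look the same. Write down "motor deficit," and take the question of strength to a grip meter.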